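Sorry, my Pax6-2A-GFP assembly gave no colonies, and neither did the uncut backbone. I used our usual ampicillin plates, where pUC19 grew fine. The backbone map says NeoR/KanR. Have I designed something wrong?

Your design is probably fine, and the plates are the problem. NeoR/KanR gives kanamycin resistance in bacteria, so ampicillin killed both transformations, while pUC19 grew because it carries AmpR. It's an easy slip.

1. Retransform 2 to 5 µL of leftover assembly into 50 µL of competent cells, with 1 ng of uncut backbone as a separate control.
2. Recover in SOC for a full hour at 37°C, since kanamycin resistance needs time to be expressed.
3. Plate on 50 µg/mL kanamycin, then miniprep and sequence a few colonies.

If only the backbone grows, repeat the assembly after checking the fragment ends and amounts. If neither grows, check the map for ccdB, which makes the uncut backbone lethal to ordinary cloning strains.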